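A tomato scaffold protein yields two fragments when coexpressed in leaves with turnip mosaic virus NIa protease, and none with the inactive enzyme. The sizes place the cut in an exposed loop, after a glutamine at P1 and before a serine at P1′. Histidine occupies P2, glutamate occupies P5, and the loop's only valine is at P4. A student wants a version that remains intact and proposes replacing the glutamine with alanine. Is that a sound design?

The answer follows from how fragments are produced. The protease binds a short stretch of chain, strongly favoring valine at P4 and alanine, serine, glycine or threonine at P1′. It usually cuts after glutamine but occasionally accepts something else.

1. Call the glutamine's position n. A cut after any position k places residue k − 3 at P4 and residue k + 1 at P1′. The original cut, with k = n, uses the valine at n − 3.
2. The mutation puts alanine at n. This removes the preferred P1, but supplies a good P1′ for a cut with k = n − 1.
3. That cut would need its valine at n − 4, the original P5. Thus a site with valines at both P5 and P4 may remain cleavable after the single change, and calls for alanine at both P2 and P1. This explanation rests on sparse evidence, without a mapped cut.
4. In the tomato protein, n − 4 is glutamate. The upstream register has no valine to anchor it.
5. Complete the scan from P8 to P3′. Cuts with k = n − 2, n + 1 and n + 2 would need valine at the original P6, P3 and P2, respectively. The loop has no second valine, so none is flagged.

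The student's single substitution is therefore the right first choice, and there is no reason to alter the histidine.

Confirmation proceeds as for any mutant. Tag both ends, since one product may accumulate poorly, and compare wild type and mutant with active and inactive protease. Separately expressed fragments show where products would run. If the wild type is cut and the mutant gives no detectable fragment with either tag, the mutant can be treated as resistant under those conditions.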